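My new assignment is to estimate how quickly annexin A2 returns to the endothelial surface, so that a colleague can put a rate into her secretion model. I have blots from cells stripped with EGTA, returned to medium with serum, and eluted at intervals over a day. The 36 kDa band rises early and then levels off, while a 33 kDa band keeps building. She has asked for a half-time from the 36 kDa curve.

I cannot treat that plateau as a full surface, because the upper band reflects arrival minus clipping and other losses. Fitting it could make refilling seem to finish too soon. Plasmin is my first thought, but the lower band can come largely from a chymotrypsin-like protease, probably in the serum. Their fragments nearly comigrate, and inhibiting one lets the other carry on.

So I will repeat the time course with 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin together, starting immediately after stripping. Wells with one inhibitor or none will check whether this holds for us, as it rests on qualitative blots of a single line. Before fitting anything, I want a C-terminal antibody to show only a trace below 36 kDa on a well-resolved gel.

Protection may itself affect trafficking, since plasmin inhibitors can boost release of membrane-bound annexin A2. At each time I will clear the medium for 5 minutes at 2,000×g, pellet for 30 minutes at 17,000×g, and blot that too. She will get both curves, labelled as measured under inhibition.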